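A nanovial is a tiny open cup that holds one cell and catches the antibody it secretes. During loading, though, all the cups share one liquid. Antibody drifts between them and sticks, so a cell that secretes nothing can look productive.

Now take a plant root making a red fluorescent protein meant to stay inside an internal compartment. Some remains free and slips into adjoining cells, which then seem to express the gene. In both cases, something moves and the wrong cell gets the credit.

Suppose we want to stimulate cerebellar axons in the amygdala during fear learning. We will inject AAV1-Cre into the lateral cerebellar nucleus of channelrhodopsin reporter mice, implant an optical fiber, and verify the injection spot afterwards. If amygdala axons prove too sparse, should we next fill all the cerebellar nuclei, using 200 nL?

Again we're naming a source while assuming that nothing wandered. The vector can travel like the antibody, and nearby neurons can receive it like those root cells. But a trace of Cre switches the reporter fully on, so expect no telltale fading. We could end up crediting the cerebellum with another structure's effect on fear.

That structure is the parabrachial nucleus, which projects to the amygdala and reuniens. AAV1-Cre can infect it despite a tidy spot, probably via the superior cerebellar peduncle, and larger volumes seem worse. So stay small and dorsal, exclude mice with substantial parabrachial infection, and make retrograde tracing from the amygdala your next experiment.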